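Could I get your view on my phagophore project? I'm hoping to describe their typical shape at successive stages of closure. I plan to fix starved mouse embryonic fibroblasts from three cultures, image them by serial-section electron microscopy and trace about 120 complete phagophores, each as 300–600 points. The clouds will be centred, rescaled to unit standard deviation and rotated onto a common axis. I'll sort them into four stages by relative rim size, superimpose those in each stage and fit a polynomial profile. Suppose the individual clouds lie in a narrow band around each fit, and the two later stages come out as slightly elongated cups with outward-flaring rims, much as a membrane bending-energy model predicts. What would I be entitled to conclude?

I start with the averaging, because superposition works best on near-identical, rigid objects, and fitting a single profile also assumes rotational symmetry. Phagophores are flexible and vary in size, so pooling them could produce a shape that none actually has. Here, though, the individual clouds lie close to each fit. Provided that holds at the rim too, neither a mixture of shapes nor a polynomial curling at its end explains the result.

Next I consider the rescaling. Dividing all coordinates by one standard deviation removes size while preserving proportions. Scaling each axis separately would alter the elongation itself. I read the plan as using one factor per object, which is appropriate.

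Then I think about fixation. Aldehydes work best on protein-rich structures, whereas phagophores are unusually protein-poor membranes that can shift before osmium stabilises them. That makes the spacing between their two membranes unreliable. Creating the overall elongation, however, would take movements of roughly 100 nm along each cup's own axis, within cytoplasm that is being crosslinked. General shrinkage drops out on rescaling, and random wrinkling or section compression should mainly broaden the band. I think the overall form is likely to be real. The precise flare is less secure, since a consistent small distortion would survive averaging, and I would want cryofixed examples before relying on its curvature quantitatively.

I would therefore say you are entitled to conclude that phagophores in these fixed, starved fibroblasts have a reproducible, size-normalised shape at each degree of closure, with the later stages forming slightly elongated cups with flared rims. You can also say that these shapes are consistent with the bending-energy model. That agreement doesn't show that bending alone determines them, or exclude contributions from proteins, cargo and contacts with the endoplasmic reticulum. The order of the stages is a reasonable inference from rim size, but it gives no information about their speed.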